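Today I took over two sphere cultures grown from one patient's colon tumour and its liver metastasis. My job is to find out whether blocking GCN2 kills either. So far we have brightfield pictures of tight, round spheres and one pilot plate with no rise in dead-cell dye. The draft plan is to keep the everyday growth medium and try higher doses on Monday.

What else is in those wells? The medium sheet lists Y-27632, which we add precisely to stop cells dying. GCN2 inhibition can kill sphere cores in three days, yet this additive can remove virtually the whole effect. Raising the dose would leave that ambiguity intact. So would starvation, which tight spheres do not need because nutrients already run low inside them.

Masking has only slender support, its mechanism is unknown, and other labs' experience is mixed. I should therefore test it directly and log the pilot as inconclusive.

1. I will grow both cultures for roughly three days until compact, then rinse out Y-27632. Nobody has defined the necessary washout time, so I will record mine.
2. I will cross drug or vehicle with Y-27632 present or absent, all in rich medium. This is the essential comparison, provided withdrawal leaves the spheres viable and alike in diameter and compactness.
3. After 72 hours, I will run live/dead staining and calculate integrated density − (object area × mean background) for the dead channel, keeping core and rim apart. If drug exceeds its paired vehicle only after withdrawal, the pilot was masked.
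4. I will establish TP53 status in both lesions and plate known responsive, wild-type spheroids alongside. Losing TP53 function appears to let cells escape regardless of washout.
5. I will stain cores for cleaved PARP to confirm apoptosis.
6. Should both survive, I will starve cells and ask whether the drug prevents the ATF4 rise. Death in low glutamine is no positive control, because some labs see protection instead. Any such exploration needs starved vehicle wells and GCN2 knockdown before I credit the target.
7. I will track proliferation independently, again against knockdown because compounds behave differently. Fed cells can use GCN2 for growth even when ATF4 is absent.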